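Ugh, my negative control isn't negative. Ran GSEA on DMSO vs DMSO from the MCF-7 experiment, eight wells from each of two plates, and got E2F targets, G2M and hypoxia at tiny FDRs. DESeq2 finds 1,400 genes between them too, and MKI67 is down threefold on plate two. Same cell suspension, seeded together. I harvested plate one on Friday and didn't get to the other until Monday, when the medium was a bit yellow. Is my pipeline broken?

Your pipeline is probably fine, because it has found a real difference. Plate two grew for three more days, and the yellow medium points to a dense culture using up its nutrients. Crowded, underfed MCF-7 cells divide less, which explains MKI67, E2F targets and G2M, and they deplete oxygen at the cell layer, which explains hypoxia. With eight wells per side, 1,400 genes is quite plausible.

Here is what I'd do next:

1. Confirm the direction. E2F and G2M should be down on plate two, with hypoxia genes such as CA9, VEGFA and SLC2A1 up. If GSEA shows the reverse, check which way round you set the comparison.
2. Run a fair negative control by comparing four DMSO wells against the other four on the same plate, using a few random splits. DESeq2 should find few or no genes. Judge by that, since GSEA with gene set permutation can give small FDRs even without a real effect. If you repeatedly get hundreds of genes, check that the sample sheet matches the count columns and that you're using adjusted p-values, then look for outliers or edge effects on a PCA.
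3. Check where your treated wells sit, as this matters most. If both plates have treated and DMSO wells, use the design ~ plate + treatment. Analyse each plate separately too, because crowded cells may respond differently, and favour Friday's if they disagree. If each treatment is on only one plate, compare it only with that plate's DMSO.
4. Repeat any comparison that has no control from the same plate and day. Batch correction can't separate treatment from harvest day when the two coincide.

Next time, put vehicle wells on every plate and harvest together at about 70 to 80% confluence, at the same interval after feeding. If Friday gets away from you, lyse all the wells in TRIzol or RLT, freeze the lysates at minus 80 °C and extract on Monday.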